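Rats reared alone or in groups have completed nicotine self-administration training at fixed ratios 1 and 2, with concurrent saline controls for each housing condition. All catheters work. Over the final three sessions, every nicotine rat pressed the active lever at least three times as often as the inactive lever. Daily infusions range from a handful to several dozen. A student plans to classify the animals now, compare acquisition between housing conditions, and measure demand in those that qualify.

Question 1. Under what circumstances would classifying at this stage exaggerate a group difference?

Answer. It can do so when some rats take substantial drug without a 2:1 lever preference, especially if they cluster in one group. Such rats may discriminate once infusions cost more, so they should enter escalation and count as late acquirers if they do.

Question 2. Could any of these rats be misclassified in that way?

Answer. No. Every nicotine rat already shows at least a 3:1 preference, so none can be rejected for poor discrimination. Any failure will be for low intake, which is an ordinary reason to call an animal a non-acquirer. The student's plan stands.

Question 3. How should the student carry it out?

Answer. For each housing condition, she should find the upper 95% confidence limit of mean saline infusions over the same three sessions. This is mean + t × SD/√n, where n counts the controls and t has n − 1 degrees of freedom. Rats averaging above it are acquirers and proceed to demand testing. She can then compare the two proportions directly.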